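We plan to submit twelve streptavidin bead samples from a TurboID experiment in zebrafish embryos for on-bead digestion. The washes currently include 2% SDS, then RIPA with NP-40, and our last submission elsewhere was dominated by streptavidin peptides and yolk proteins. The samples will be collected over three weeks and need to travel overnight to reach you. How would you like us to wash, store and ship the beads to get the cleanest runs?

Please keep the SDS and RIPA, but finish with detergent-free washes, since both SDS and NP-40 interfere with LC-MS. Using 1 ml per wash, do 2% SDS at room temperature, RIPA twice, then 1 M KCl, a quick 0.1 M sodium carbonate rinse and a quick wash in fresh 2 M urea in 10 mM Tris pH 8. Finish with four washes in 50 mM ammonium bicarbonate, moving to fresh low-bind tubes at the first and last, because detergent clings to plastic.

Yolk is best removed before lysis. Dechorionate, pipette the embryos in cold calcium-free deyolking buffer, spin at 300 g for about a minute and rinse the pellet twice. This also removes much of the free biotin.

Streptavidin peptides come from digesting the beads, so washing won't help. Titrate to the smallest bead volume that depletes biotinylated protein from the flow-through on a streptavidin-HRP blot. Tell us the bead type and amount so we can plan a short on-bead digestion and finish it in the supernatant. If streptavidin still dominates, chemically modified, protease-resistant beads are the fallback, but you would need to switch before binding.

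Over the three weeks, snap-freeze the deyolked pellets and keep them at -80 °C. Then enrich all twelve together, with controls interspersed, to avoid batch effects. If you have spare embryos, send a pilot sample early so we can check the background first.

Ship the beads within a day of washing, covered with about 50 µl of ammonium bicarbonate, in well-sealed tubes on cold packs. If you must enrich as you go, include controls in each batch, remove the liquid, freeze all the beads at -80 °C and ship on dry ice. Send them Monday to Wednesday, with a sample sheet listing conditions, embryo stage and numbers, and email us the tracking number and bait sequence. Keep 5% of each bead sample for a blot to confirm enrichment.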